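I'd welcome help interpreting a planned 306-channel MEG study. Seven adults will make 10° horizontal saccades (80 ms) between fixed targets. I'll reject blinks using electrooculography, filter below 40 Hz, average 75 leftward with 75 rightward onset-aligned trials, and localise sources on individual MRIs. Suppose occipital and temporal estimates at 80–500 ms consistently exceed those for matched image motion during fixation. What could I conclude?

The field reaching the sensors begins in the eyes and their muscles as well as in cortex, so each contribution needs following into the average. Each eyeball is a standing electrical dipole whose rotation produces a large signal, including an offset that persists after landing. Low-pass filtering retains this, and blink rejection does not address it. However, movements back and forth between the same targets produce nearly equal and opposite changes from baseline, so averaging 75 of each removes most of it.

Asymmetry would leave a remainder. As a rough estimate, a 10% amplitude mismatch leaves 5% of the one-direction signal, and fixed targets keep systematic mismatch small. That remainder also retains its orbital pattern, strongest at frontal and anterior temporal sensors. Localisation could spread some into the temporal poles, but it is a poor explanation for consistent occipital or posterior temporal sources. The averaged electrooculogram and separate averages for each direction would expose it, since ocular fields reverse sign.

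The eye muscles' spike field cancels less well, but it occurs at saccade onset. A 40 Hz filter spreads it by only a few tens of milliseconds, leaving it essentially outside the 80–500 ms window. Cortical responses common to both directions survive all these steps, whereas those that reverse with direction are lost.

The supported conclusion is that occipital and temporal cortex respond more strongly after active saccades than after matched image motion during fixation, with caution needed only for sources close to the orbits. This is consistent with saccade-related modulation of visual processing. It does not by itself separate corollary discharge from the attention and prediction that accompany a saccade, or describe direction-specific activity.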